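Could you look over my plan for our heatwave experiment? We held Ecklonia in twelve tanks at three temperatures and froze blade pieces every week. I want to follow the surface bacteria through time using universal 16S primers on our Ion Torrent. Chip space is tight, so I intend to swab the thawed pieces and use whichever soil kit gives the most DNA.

Wash the pieces instead, because swabs rupture kelp cells and the released chloroplast DNA consumes reads on any sequencer. Shake thawed tissue in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme mix, for two hours at 25 °C and 180 rpm. Remove debris at 300 × g for 15 minutes, then pellet the supernatant's bacteria at 10,000 × g for 10 minutes at 4 °C. Bead beating can add chloroplast DNA, so try QIAamp Fast DNA Stool. With kelp, removing inhibitors matters more than yield. Few species have been tested, so pilot triplicates first.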